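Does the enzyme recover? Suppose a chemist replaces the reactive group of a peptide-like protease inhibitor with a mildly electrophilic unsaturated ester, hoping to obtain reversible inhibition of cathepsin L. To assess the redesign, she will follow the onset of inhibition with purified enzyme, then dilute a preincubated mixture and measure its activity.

Customarily, preincubation ends once progress curves flatten, but this can badly understate lasting inhibition. Certain esters suppress cathepsin L within 30 minutes, while recovery falls from substantial at 1 hour to negligible at 12. They probably form irreversible adducts slowly.

Measure recovery at both times, as the final steady rate divided by that of equally aged, vehicle-treated enzyme. Accept reversibility over that span if recovery holds up. Since reversible compounds can also show a decline, require continued inactivity after prolonged dialysis, plus a persistent adduct by mass spectrometry, before declaring the ester irreversible.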